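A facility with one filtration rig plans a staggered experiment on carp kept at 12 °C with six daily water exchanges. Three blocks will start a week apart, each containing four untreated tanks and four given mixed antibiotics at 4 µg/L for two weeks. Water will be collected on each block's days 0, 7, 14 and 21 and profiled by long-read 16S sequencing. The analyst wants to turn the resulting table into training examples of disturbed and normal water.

A quick join to the dosing calendar would give days 7, 14 and 21 the same positive label, although they represent different states. A low-dose shift can need the full fortnight to become clear. Treatment then explains about 40% of the variation, falling to about a third of that after a clean week. Two of the three positive dates can therefore resemble normal water, and training on them might increase false alarms.

A better label can be derived from what each profile contains.

1. A profile reflects its date, its tank and any current treatment effect. Controls from the same block and day share the date, so they are the reference. Set aside one block for testing, and develop the rules on the other two.

2. Subsample to equal read depth and calculate Bray–Curtis dissimilarity, the sum of absolute count differences across taxa divided by the total counts in both samples.

3. Distances between controls measure ordinary tank variation. For each block and date, excess divergence is therefore the mean treated-to-control distance minus the mean control-to-control distance.

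4. Test each date by PERMANOVA, permuting whole tanks within their block. Chance alone gives an average R² of 1/(n−1), or about 0.14 for one block of eight, so a value of that size is no evidence of a shift.

5. Overall similarity can hide individual losses. Check whether taxa depleted on day 14 remain scarcer than in controls on day 21.

6. Call a day-21 sample "no detectable disturbance" if its mean distance to controls lies within their own range and no depletion remains. Otherwise call it "recovering". Mark day 7 uncertain, and store exposure history separately.

7. In the reserved block, compare models trained on these labels and on calendar labels. Match their day-14 sensitivity and count alarms in untreated water.

Until those checks are complete, train with confirmed day-14 samples as the only positives.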